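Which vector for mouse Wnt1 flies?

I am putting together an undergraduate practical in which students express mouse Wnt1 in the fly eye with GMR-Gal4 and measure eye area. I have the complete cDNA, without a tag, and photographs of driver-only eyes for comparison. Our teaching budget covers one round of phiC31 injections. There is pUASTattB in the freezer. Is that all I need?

Start instead with an attB UAS vector whose cassette is flanked by gypsy insulators. In pUASTattB, untagged fly Wg, Wnt2, Wnt4, Wnt6 and Wnt10 can be lethal before any driver is introduced, probably because the hsp70 promoter leaks. Insulation can deliver lines where bigger batches, weaker DNA and cold rearing fail. Extending this to mouse Wnt1 is an extrapolation from limited evidence, and even Wg works uninsulated in some labs. Check by including a harmless control and counting larvae, pupae and fertile adults. Deaths specific to Wnt1 call for a new design.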